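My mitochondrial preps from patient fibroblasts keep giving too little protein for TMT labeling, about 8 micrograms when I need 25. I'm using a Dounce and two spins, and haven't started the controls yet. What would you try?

My best bet is incomplete cell breakage, because fibroblasts resist Douncing and intact cells take their mitochondria into the first pellet. Check the homogenate with trypan blue, and blot equal proportions of both pellets and the final supernatant for TOM20 and citrate synthase.

If most signal is in the first pellet, swell the cells in hypotonic buffer for 10 minutes on ice, then use a tight pestle in about 1 mL until roughly 80% are broken. Restore sucrose to 250 mM immediately. Spin at 600 to 800 g for 10 minutes, rehomogenize that pellet, spin again and pool the supernatants.

If both markers remain in the final supernatant, spin at 10,000 to 12,000 g for 15 minutes. Citrate synthase there alone suggests ruptured mitochondria, so use fewer strokes. If recovery looks good, you simply need three to four times as many cells. Dissolve the pellet in 30 to 50 microliters of 2% SDS in TEAB, measure by BCA, and clean up with SP3 or S-Trap.

Ask the facility before scaling up, since 5 to 10 micrograms per channel is often workable with small-volume labeling. If cells are limiting, whole-cell TMT also covers many mitochondrial proteins. Optimize on a control line to spare the patient cells, then prepare both side by side at similar passage, without mixing old and new protocols in the comparison.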